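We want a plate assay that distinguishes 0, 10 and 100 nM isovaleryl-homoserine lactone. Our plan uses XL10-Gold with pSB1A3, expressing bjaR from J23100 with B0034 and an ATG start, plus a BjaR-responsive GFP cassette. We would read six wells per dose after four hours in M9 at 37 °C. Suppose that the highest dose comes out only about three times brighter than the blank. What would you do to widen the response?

Each well's fluorescence includes GFP that BjaR turns on without any inducer, and your strongly translated activator produces plenty of it. Adding more inducer cannot remove that floor. Make less BjaR by changing its ribosome-binding site from B0034 to B0033, with the start codon and GFP cassette left alone. Blanks become about ten times dimmer and fully induced wells about four times brighter. Reaching half the maximum then takes roughly fourfold more inducer, which the BjaR substitution S107R offsets if you later need trace detection. For your doses, build the B0033 version.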